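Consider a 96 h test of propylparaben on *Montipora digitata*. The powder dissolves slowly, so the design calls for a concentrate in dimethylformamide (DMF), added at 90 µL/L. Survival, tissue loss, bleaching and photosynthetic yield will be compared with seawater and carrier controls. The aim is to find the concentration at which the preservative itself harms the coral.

Write a treated fragment's response as B + C + S + I, for background, chemical, solvent and interaction. Seawater controls estimate B, and carrier controls estimate B + S.

Agreement between controls suggests that S is small only for the responses recorded. DMF can leave all four planned endpoints apparently unchanged at around fifteen times the customary 100 µL/L limit, yet provoke ejection of digestive mesenterial filaments below it. Matching controls can thus conceal stress. Moreover, subtracting the carrier control leaves C + I, and I is unknown.

Removing DMF eliminates both S and I. Stir excess powder with seawater in glass for at least 48 h at test temperature, allow at least an hour's settling, and recover the particle-free central 80% by glass pipette. Dilute with seawater and measure the actual exposures.

If DMF must stay, make S small and visible. Use about 6 µL/L or less throughout, and compare filament ejection and deep polyp retraction between both controls under a stereomicroscope, since no dose is proven safe. Higher frequencies with DMF mean possible confounding and call for less solvent.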